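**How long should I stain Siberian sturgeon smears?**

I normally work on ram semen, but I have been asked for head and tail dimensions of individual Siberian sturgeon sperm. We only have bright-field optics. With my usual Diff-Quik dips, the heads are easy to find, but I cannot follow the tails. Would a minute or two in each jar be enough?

**Best answer**

Longer dips may cost you the head measurements without rescuing the tails. In the related Russian sturgeon, even routine Diff-Quik timing enlarges heads, although they have been through fixative. A minute per jar makes them markedly swollen while the tails remain faint. Cutting back to five seconds preserves the heads, but then you can hardly see a tail. Plain eosin has much the same problem.

I would switch to Spermac. Give fresh smears 5 minutes in its fixative and 15 minutes of air-drying at 37 °C. Follow with 1 minute in A, 1 minute in B and 1 minute in C, washing with tap water each time. Once they are dry, image at 1000× and measure around 30 cells from each fish.

In Russian sturgeon, this shows both structures at sizes near those seen by electron microscopy. The evidence is narrow and may not carry over to your species, so begin by comparing stained and unstained heads from one sample. Include your existing slides in that check, since a head can be easy to see and still be too large.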